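Hydrochloric acid in methanol is meant to take a protecting group off a phenol. I've been reading that, on a very electron-rich brominated ring, it can also remove the bromine or put chlorine in its place, probably because acid reverses the bromination. What I take from this is that a reagent chosen for one site may find another, leaving less of the expected compound and some new relatives.

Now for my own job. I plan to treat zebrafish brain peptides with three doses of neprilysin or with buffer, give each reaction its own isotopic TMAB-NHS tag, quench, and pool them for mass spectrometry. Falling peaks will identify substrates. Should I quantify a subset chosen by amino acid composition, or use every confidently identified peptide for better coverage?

I too have a chemical step that I'm trusting to do one thing. Anything else it does will move molecules away from the mass I'm watching. My tag corresponds to the acid, and reactive side chains to the vulnerable ring. Since each tag is prepared separately, losses could be unequal: extra loss in an enzyme tube would invent a substrate, and extra loss in the buffer tube would hide one. The chemist can switch acids, but I need all four tags.

So I'll take the subset. Impurities in TMAB-NHS can iodinate tyrosine and histidine and cyanylate cysteine. That is only a suspicion for my batches and this extract, which I can test by putting every tag on identical untreated aliquots. I'll search for one or two iodines (+125.897 and +251.793 Da) and for cyanylation (+24.995 Da). Unless those aliquots give equal channels and negligible side products, I'll exclude every peptide containing any of the three residues, unmodified forms included.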